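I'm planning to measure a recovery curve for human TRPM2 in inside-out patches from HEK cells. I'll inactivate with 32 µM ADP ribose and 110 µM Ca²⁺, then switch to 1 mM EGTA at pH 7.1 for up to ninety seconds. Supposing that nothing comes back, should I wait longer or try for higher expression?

**Best answer.** Your clock starts when you stop delivering the trigger, but the environment can keep providing something you've withheld. Unfed frog larvae, for instance, can fill their guts in clean-looking water, possibly by swallowing microbes.

Your wash still offers about 1 nM Ca²⁺. That wouldn't activate TRPM2, but the inactivated human channel probably holds Ca²⁺ far more tightly. Even minutes of waiting bring nothing back, and extra channels would be stuck too, so you'd call the process irreversible.

Switch to 10 mM CDTA to reach low picomolar Ca²⁺, leaving out Mg²⁺ and ADP ribose. Recovery is partial, and its timing is something you'll have to find. Keep test pulses few and 1–2 s long, because each one depletes the recovered pool.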